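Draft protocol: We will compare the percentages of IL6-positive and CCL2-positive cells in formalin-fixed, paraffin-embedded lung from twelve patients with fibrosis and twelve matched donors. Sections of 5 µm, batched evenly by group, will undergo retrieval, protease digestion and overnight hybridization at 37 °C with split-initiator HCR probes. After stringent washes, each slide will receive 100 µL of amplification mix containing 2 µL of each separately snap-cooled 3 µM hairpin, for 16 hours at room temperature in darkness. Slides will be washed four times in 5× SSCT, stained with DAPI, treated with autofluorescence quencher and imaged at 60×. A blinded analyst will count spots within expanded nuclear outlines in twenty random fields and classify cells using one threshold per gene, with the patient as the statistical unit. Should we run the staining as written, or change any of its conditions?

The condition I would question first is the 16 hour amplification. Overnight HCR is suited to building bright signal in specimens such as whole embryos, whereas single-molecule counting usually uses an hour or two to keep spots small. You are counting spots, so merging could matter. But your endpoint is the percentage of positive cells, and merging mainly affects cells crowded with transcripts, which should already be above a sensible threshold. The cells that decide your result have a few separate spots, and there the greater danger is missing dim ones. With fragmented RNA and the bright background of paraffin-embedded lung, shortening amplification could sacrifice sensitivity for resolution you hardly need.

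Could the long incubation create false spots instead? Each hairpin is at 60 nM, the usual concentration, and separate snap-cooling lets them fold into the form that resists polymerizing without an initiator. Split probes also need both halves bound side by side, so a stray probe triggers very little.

Resisting polymerization is a matter of rate, however, and sixteen hours gives rare events time to accumulate. A polymer that started without a target could look like a transcript, and I have just argued that a few spots decide your borderline cells. Since I want to keep the time for brightness, hairpin concentration is the obvious thing left to adjust. Lowering it should reduce unwanted growth, but could dim real spots too, and I cannot work out which effect would dominate.

That balance had to be measured experimentally. In paraffin sections, overnight amplification with about 6 nM of each hairpin still gives countable spots and appears to reduce nonspecific amplification. The support is narrow and the size of the benefit is uncertain, so it is a starting point for your tissue.

I would change the mix to 6 nM and keep the 16 hours. That is 0.2 µL of each stock per slide, most easily pipetted as 1 µL in 500 µL for five slides. Before staining the cohort, compare it with 60 nM on adjacent sections from each group to confirm that positive cells remain detectable. Give each concentration a no-probe section too, since false spots need not be equally common in scarred and normal lung.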